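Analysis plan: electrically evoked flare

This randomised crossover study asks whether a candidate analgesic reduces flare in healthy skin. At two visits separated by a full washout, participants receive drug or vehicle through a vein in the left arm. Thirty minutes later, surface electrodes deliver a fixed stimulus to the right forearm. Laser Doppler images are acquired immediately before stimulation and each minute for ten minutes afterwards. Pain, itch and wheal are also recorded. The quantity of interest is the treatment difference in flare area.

The standard within-participant comparison of drug and vehicle should be used, with no adjustment for injection flare.

Such an adjustment becomes relevant when pretreatment is injected into the skin being imaged. Intradermal saline at 100 µl can produce approximately 3 cm² of flare, and 1 mg furosemide can approximately double the area, even when itch and wheal are absent. The pretreatment must then be imaged alone before its effect on a challenge is interpreted. Evidence across laboratories is inconsistent, so investigators adopting that route should confirm the magnitude in their own pilot. Here, treatment enters a vein in the opposite arm, and the imaged skin receives neither a needle nor a fluid deposit.

The analysis will proceed as follows.

1. An analyst blinded to treatment will review image quality and document exclusions.
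2. The threshold for each visit will be the pixel mean of the pre-stimulation image plus two standard deviations.
3. Flare area will equal the number of contiguous pixels exceeding that threshold around the stimulation site, multiplied by the area per pixel.
4. The ten post-stimulation areas will be averaged to give one primary value per visit.
5. These values will enter a mixed model with treatment and period as fixed effects and participant as a random effect. The drug-minus-vehicle estimate will be reported with its 95% confidence interval.
6. Resting perfusion will be tabulated by treatment, as is routine for a systemic drug. Pain, itch and wheal will be separate secondary outcomes.

Sample size will be based on the variability of paired pilot differences and the smallest reduction considered useful. A confidence interval wholly below zero will be read as evidence that the infusion reduces electrically evoked flare. The two planned conditions are sufficient for that conclusion.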